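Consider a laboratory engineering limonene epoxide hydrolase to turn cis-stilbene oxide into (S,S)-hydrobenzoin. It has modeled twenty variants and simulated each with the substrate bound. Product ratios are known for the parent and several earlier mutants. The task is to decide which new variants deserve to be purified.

The phenyl rings on the reacting carbons determine the choice of calculation. Counting frames in which water is poised to attack works as a screen for small aliphatic epoxides, but here it may do no better than guessing. The decisive crowding and conjugation apparently arise only as the bond forms, beyond the reach of classical dynamics. Further sampling cannot supply them.

Calculate the two transition states directly. Build a 300–350 atom cluster of substrate, water, catalytic residues and pocket lining, suitably protonated, with hydrogen caps and anchored boundary atoms. Optimize the reactant and both transition states with B3LYP-D3(BJ)/6-31G(d,p). Add zero-point and SMD solvation corrections (dielectric constant 4) from that level to 6-311+G(2d,2p) single-point energies.

Subtract the (S,S) transition state energy from the (R,R) one to obtain ΔΔE. The enantiomeric excess is approximately tanh(ΔΔE/2RT). Purify variants with large positive gaps and accessible barriers.

Expect errors of several kJ/mol. Since the procedure's record is short, first verify that it reproduces known mutants favoring each product.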